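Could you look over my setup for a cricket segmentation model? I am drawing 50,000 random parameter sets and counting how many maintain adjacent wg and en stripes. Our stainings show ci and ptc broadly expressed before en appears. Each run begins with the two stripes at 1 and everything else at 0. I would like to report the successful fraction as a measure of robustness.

Change the start first. Your embryos already express ci and ptc, but your simulation lets WG activate en before the Ci repressor accumulates, derailing workable sets.

For each draw, isolate ci, ptc and their proteins, including the repressor, in one cell with EN and HH at zero. Set their derivatives to zero and use a root finder, trying several guesses. Assign the solution everywhere outside the en stripe, keeping zeros inside it.

Success could rise severalfold, though that expectation rests on one fly model. Run both starts on identical draws and report both fractions.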